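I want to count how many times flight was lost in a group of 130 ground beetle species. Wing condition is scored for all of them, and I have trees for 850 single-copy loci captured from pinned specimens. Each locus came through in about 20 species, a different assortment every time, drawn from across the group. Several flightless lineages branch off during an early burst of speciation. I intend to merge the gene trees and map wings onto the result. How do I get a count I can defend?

Capture from old specimens recovers whichever fragments have survived, so each gene tree describes a small, haphazard subset of species. Rapid speciation adds real disagreement through incomplete lineage sorting. Your count depends on how these trees are combined, because one misplaced flightless lineage can turn a single loss into two.

Hybrid weighted ASTRAL would be the normal choice, and it beats ASTRAL-III when genes randomly lack 20–60% of species. Yours lack about 85%. From roughly 80%, that advantage can reverse, for reasons still unknown. Proceed as follows.

1. Calculate 1 − (species present/130) for each locus after all filtering, and plot presence by subgenus to confirm the scatter. Loci confined to clades would point toward support-weighted ASTRID, although its reliability is established only to a little under half missing.
2. Retrieve the original gene trees. Adding supports can force arbitrary resolutions among identical sequences, and weak branches need no collapsing.
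3. Estimate the species tree with Asteroid, unweighted ASTER and ASTRAL-III. This is the essential step. Take Asteroid's as the working tree, since it tends to be the most accurate of these.
4. If filtering takes you past 90% missing, add Asteroid's splits to ASTRAL-III's search, which can otherwise return a much poorer tree.
5. List the conflicting clades, especially those containing flightless beetles.
6. Root each topology, estimate suitable branch lengths from the alignments, and reconstruct wing condition under the same model on each. Report the range of counts and identify the losses common to all three.

The 80% boundary rests on limited simulation evidence. If your conclusion hinges on a disputed clade, simulate genes along a plausible beetle tree, delete sequences to match your recovery, and re-estimate gene trees and supports. Compare Robinson–Foulds errors across paired replicates, including the weighted program, to learn which method suits your sampling.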